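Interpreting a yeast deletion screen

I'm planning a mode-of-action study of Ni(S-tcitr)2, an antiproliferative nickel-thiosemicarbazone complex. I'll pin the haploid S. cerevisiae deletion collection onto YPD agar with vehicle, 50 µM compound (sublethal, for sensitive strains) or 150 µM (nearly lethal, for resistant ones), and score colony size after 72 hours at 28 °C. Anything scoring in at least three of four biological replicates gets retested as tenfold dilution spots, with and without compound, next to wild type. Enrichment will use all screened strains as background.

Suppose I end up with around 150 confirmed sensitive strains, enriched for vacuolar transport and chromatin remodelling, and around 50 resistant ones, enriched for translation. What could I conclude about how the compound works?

The first question is which substance the cells encounter. Warm agar and three days among the amino acids and peptides of YPD could strip some nickel from the complex, making this a screen for nickel tolerance. However, complete dissociation would supply only 50 to 150 µM nickel, whereas nickel salts generally need roughly millimolar concentrations to inhibit wild-type yeast in YPD, partly because the same medium components bind the metal. Release into the medium is therefore a poor explanation for near lethality at 150 µM. Release after uptake remains possible, but would be part of how the compound works. Spotting selected hits on matched nickel chloride and free ligand would refine that mechanism.

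The remaining materials offer little cause for concern. Solvent, agar and pinning effects are shared with the vehicle plates, while dilution spots remove most artefacts of position and inoculum. Using the screened strains as background also accounts for the composition of the collection.

Specificity sets the main limit on interpretation. Vacuolar transport and chromatin mutants are sensitive to many unrelated stresses, and translation mutants often grow slowly, which can flatter treated-to-vehicle ratios. A strain that visibly outgrows wild type at a nearly lethal dose is really resistant, although slower growth may contribute to its protection.

The results would support the conclusion that vacuolar transport and chromatin remodelling help yeast tolerate Ni(S-tcitr)2, and that losing certain translation genes reduces susceptibility. Reasonable hypotheses are that the vacuole sequesters the compound or maintains metal balance, that chromatin remodelling supports an adaptive or repair response, and that active protein synthesis or rapid growth aggravates the damage. This would be a sound map of the processes governing the response, although it would not identify a binding target or show that the compound directly attacks chromatin or ribosomes.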